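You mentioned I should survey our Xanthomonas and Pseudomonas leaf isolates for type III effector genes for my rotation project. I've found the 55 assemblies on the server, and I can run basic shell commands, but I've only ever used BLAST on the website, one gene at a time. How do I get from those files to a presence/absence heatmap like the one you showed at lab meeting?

Use command-line tblastn, which searches all your effector proteins against an unannotated assembly at once.

1. Install BLAST+ with conda. Build effectors.faa with representative proteins for each family, using the EuroXanth effector listings and the published Pseudomonas syringae PsyTEC collection. Add HrcC and HrcV from both genera, since leaf isolates may lack the secretion system altogether.

2. Add a well-characterised genome from each genus, such as DC3000 and 85-10, as positive controls. Where possible, include known carriers from your isolates' own species, since a query from another species can be too divergent to pass your cutoff.

3. In a folder containing copies of the assemblies, run this, adjusting the extension:

   `for f in *.fasta; do tblastn -query effectors.faa -subject "$f" -evalue 1e-10 -outfmt "6 qseqid sseqid pident qcovhsp sstart send bitscore" > "${f%.fasta}.tsv"; done`

4. Combine the tables in R, keeping filenames as isolate names. Start with 60% identity and 70% query coverage, then tune against your controls. Where hits overlap, keep the highest scoring one so related effectors aren't counted twice.

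5. Make an isolate by family matrix of ones and zeros, retaining isolates with no hits, and plot each genus with pheatmap.

Inspect partial hits by hand, because contig breaks and frameshifts can look like absences. If an expected effector is missing across a whole species, check a Bakta annotation or try a same-species query before calling it absent. Score Xanthomonas TAL effectors separately as detected or unresolved, as their repeats assemble poorly from short reads.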